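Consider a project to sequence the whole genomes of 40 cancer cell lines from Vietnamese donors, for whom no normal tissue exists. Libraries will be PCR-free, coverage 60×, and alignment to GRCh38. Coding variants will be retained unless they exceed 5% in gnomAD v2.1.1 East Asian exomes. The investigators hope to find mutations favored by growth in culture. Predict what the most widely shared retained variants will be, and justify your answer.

Model answer: The rule retains a variant by default, unless an external survey supplies a reason to reject it. Under any such rule, the survey's blind spots become the experiment's apparent discoveries. Surveying many individuals does not prevent this, since a method that cannot register a feature misses it in all of them.

Here the survey is an older exome release, originally built on a different assembly. Some very common alleles are absent from its GRCh38 annotation, probably because of liftover losses and differences in coverage, indel calling and quality control. Whole genomes may also reveal coding sites that exome capture covers poorly. Many of the most widely shared variants may therefore be the donors' inherited polymorphisms, which would be misread as repeated adaptation to culture. In comparable tumor exomes, v4.0 removes about a quarter more variants, but the evidence is narrow, and the size for these genomes and this ancestry is unknown.

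The investigators should not equate absence with rarity, or assume that a 5% cutoff makes the release irrelevant. To test the prediction, they should annotate the same normalized calls with both releases, keeping missing values apart from zeros, and count the shared variants that move from missing to common. For the final list, they should remove anything above 5% in current gnomAD exomes, gnomAD genomes, the Vietnamese sample of 1000 Genomes or a local panel, and then look up every widely shared survivor in any further Vietnamese resource available.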